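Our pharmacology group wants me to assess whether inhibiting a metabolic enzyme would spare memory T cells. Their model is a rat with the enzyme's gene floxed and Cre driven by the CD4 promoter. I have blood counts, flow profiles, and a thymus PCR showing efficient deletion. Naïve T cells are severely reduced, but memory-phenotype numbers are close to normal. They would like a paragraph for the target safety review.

I cannot call those cells spared until I know they lack the enzyme. A few undeleted cells could have multiplied as mutants vanished, acquiring memory markers along the way, and thymus PCR would miss that. I will sort naïve and memory-phenotype cells from both CD4 and CD8 lineages and run genomic PCR for floxed and deleted alleles. If the preserved cells retain the gene, my paragraph will say that mutants fail to persist or compete. Testing whether established memory needs the enzyme requires inducible deletion after priming.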